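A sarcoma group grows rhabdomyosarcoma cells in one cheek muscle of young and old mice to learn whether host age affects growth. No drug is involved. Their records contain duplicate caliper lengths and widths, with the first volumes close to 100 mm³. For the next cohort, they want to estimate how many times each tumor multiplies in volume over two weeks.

The usual approach divides one value of length × width²/2 by an earlier one, but both include normal muscle. As a rough model, write the reading as C = b + kV, where V is tumor volume, b is the contribution of normal tissue, and k is the fraction of growth registered.

The measured ratio is then (b + kV₂)/(b + kV₁). It approaches V₂/V₁ only when b is negligible. In the mouse cheek, b can account for nearly all of a 100 mm³ reading, so the ratio is severely compressed. Averaging reduces noise but preserves b.

Normal tissue must therefore be subtracted in each animal, and the opposite cheek supplies the estimate. Register a CT scan to its mirror image by bony landmarks, subtract the healthy side automatically, and sum the excess. Divide only imaged volumes, using baselines well above rescan error. Without imaging, compare absolute volumes on a fixed, late day.

Evidence is limited and may not transfer exactly to sarcomas, so borrow no constants. Measure tumor-free cheeks blind to find each method's floor.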